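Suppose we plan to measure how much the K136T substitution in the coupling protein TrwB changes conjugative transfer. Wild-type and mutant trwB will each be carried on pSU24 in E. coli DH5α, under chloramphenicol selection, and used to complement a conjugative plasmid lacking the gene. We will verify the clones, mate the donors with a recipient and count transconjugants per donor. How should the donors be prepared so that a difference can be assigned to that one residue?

The comparison requires plasmids that differ only at the chosen codon, and a correct insert sequence does not guarantee this. At 25–40 µg/ml chloramphenicol, the K136T construct can acquire the host insertion sequence IS10, which adds 1.3 kb just upstream of the resistance gene, cat. The insert stays the same length. Because the wild-type construct is stable even at 40 µg/ml, identical handling can leave the two donors with different backbones.

Prepare the donors as follows.

1. Plate both transformations on 10 µg/ml chloramphenicol, and keep that concentration in every later donor plate and broth. This step matters most, because drug pressure drives accumulation of the enlarged plasmid.
2. Miniprep several colonies of each construct. A sound wild-type clone cannot vouch for the mutant.
3. Digest the preparations to separate insert from backbone, and run them beside the starting DNA. Keep clones in which both fragments have their mapped sizes.
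4. If the fragment carrying cat has grown, sequence upstream of the gene. IS10 enters 53 bp before the coding sequence and is flanked by a 9 bp duplication.
5. As the first remedy for an affected line, restart from an unaffected clone at 10 µg/ml.
6. Check the cultures actually used for mating, since the low dose is no guarantee. PCR across the cat promoter is convenient when a second plasmid complicates the digest.
7. Divide transconjugant counts by donor counts for each strain, then divide the mutant frequency by the wild-type frequency.

IS10 probably helps cells by supplying an extra promoter for cat, although this is unproven. Whatever its action, it would be a second genetic difference in an experiment designed to have one. Calculate the effect of K136T only from donors raised at 10 µg/ml whose backbones pass the check.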